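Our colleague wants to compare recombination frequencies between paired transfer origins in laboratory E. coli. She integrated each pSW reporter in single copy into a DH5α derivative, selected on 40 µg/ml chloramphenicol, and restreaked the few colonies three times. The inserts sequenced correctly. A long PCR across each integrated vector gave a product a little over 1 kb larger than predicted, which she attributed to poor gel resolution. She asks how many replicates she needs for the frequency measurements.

Replication should wait until the strains are verified, because more replicates would only measure a possibly altered reporter more precisely.

The excess length suggests IS10, which adds 1.3 kb. It has been reported in DH5α despite its absence from the listed genotype. With a single copy of the pSW cat gene, chloramphenicol can favour cells in which IS10 has landed about 50 bp upstream of the coding sequence, probably supplying extra transcription. Her strong selection and restreaking would encourage that outcome, while her insert sequencing would miss it. If she scores recombinants on chloramphenicol, unequal resistance could also distort the comparison.

She should proceed as follows.

1. Amplify across the cat promoter in every strain, alongside the original DNA. Sequence enlarged products, looking for IS10 bounded by a 9 bp duplication.
2. Check the source plasmids with a digest that separates backbone and insert without cutting IS10. Reject preps containing a backbone 1.3 kb too large, even if the normal band is also present.
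3. Rebuild affected strains from clean material, using about 10 µg/ml from the first selection plate and in all later broths. This is the most important change. Confirm that the parent cannot grow, and raise the dose only as much as that requires.
4. Limit restreaking, retain the starting DNA, and consider a host verified to lack IS10.
5. Screen several new integrants for each reporter. In single copy, half or more may still carry the insertion at the low dose.
6. Since evidence on the best dose is limited, passage clean clones at 10 and 40 µg/ml, diluting 1:1000 daily for six days. Compare daily samples with the starting DNA and a stable control, using minipreps for plasmids and promoter PCR for integrants.

She can then run a pilot with verified strains and choose the replicate number from its variability.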